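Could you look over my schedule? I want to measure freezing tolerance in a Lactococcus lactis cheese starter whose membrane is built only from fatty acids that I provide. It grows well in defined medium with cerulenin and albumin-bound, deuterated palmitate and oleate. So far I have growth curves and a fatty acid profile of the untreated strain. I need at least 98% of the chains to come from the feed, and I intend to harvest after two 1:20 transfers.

Leave the harvest date open until you have measured the membranes. Two transfers predict 0.25% inherited material, but only if synthesis stops at once and completely. In Bacillus subtilis, clearance and adaptation can take five to eight transfers. That range rests on little evidence, so establish your own as follows.

1. Titrate your cerulenin batch to a dose that stops growth without fatty acids but allows it with them. Add it fresh at each inoculation.

2. At every transfer, also inoculate medium containing cerulenin but no fatty acids. Growth there means the block has failed, although a clear tube cannot exclude slow synthesis.

3. Prepare fatty acid methyl esters from each transfer for GC/MS. Divide unlabeled chains by total chains to obtain the native fraction. Count deuterated cyclopropane chains as supplied, since the cells make them from your oleate.

4. Continue until the native fraction is below 2%. If it levels off higher, recheck the inhibitor.

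5. Analyze the batch you actually freeze, because the cells choose their own ratio of saturated to unsaturated chains.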